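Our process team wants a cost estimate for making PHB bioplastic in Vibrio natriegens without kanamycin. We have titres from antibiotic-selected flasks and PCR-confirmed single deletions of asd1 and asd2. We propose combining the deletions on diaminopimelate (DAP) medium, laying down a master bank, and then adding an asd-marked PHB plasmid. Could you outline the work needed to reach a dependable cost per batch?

Your estimate depends on a master bank that you probably cannot make in that order. Each single mutant lives because its other Asd still supplies DAP. With both gone, DAP in the medium appears insufficient for V. natriegens, possibly because it is not taken up. Budget for a bank that already contains the production plasmid.

1. Put constitutively expressed asd1 on the PHB plasmid, with an origin and temporary marker compatible with your editor. Exclude the asd2 guide target and homology arms.
2. Move it into the asd1 mutant before touching asd2.
3. Delete asd2 on normal salt-supplemented medium, selecting for both plasmids. Alongside, attempt the edit with an empty vector and DAP. This checks the advice, which rests on limited evidence and standard practice for essential genes.
4. Confirm the absence of both chromosomal genes using external primers and sequencing. Correct clones will grow without DAP.
5. Cure the editor and bank the strain.
6. Measure retention and PHB titre without kanamycin over the full seed train and fermentation.

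Calculate costs from those titres, with no DAP in the production medium.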